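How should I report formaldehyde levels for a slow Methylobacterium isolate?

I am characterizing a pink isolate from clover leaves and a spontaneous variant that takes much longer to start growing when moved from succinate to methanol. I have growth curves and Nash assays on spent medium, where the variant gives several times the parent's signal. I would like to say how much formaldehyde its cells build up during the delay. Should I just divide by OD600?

Best answer: Dividing by OD600 still describes the medium. Formaldehyde appears there when cells overflow, but also when they lose metabolites too easily. A slow variant can release several times more than its parent while remaining viable and normal inside. You need to open the cells.

1. Start both strains on methanol near OD600 0.2, since stalled cultures will add little biomass. Allow over 5 mL per sampling. Match lanthanide levels, which can shift internal peaks about threefold.
2. Sample every two to three hours through the lag. The parent may spike too, and internal peaks can come hours before external ones.
3. Each time, record OD600 and plate for colony counts.
4. Promptly spin 5 mL at 16,000 × g. Take off all the medium and save it for Nash and formate assays.
5. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Use a pilot to find a volume that puts the parent clearly above blank.
6. Bead-beat five times for one minute, with two minutes on ice after each round. Spin out the debris.
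7. In triplicate, incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM formaldehyde standards.
8. Calculate internal concentration as lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume). Size your isolate by microscopy.

Check spike recovery, and estimate carryover as leftover medium volume × external concentration.

Internal excess with falling counts supports toxicity. A normal pool and steady counts, with abundant formaldehyde and formate outside, suggest carbon loss. These interpretations are correlations from a few M. extorquens mutants, so judge your variant against its own parent.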